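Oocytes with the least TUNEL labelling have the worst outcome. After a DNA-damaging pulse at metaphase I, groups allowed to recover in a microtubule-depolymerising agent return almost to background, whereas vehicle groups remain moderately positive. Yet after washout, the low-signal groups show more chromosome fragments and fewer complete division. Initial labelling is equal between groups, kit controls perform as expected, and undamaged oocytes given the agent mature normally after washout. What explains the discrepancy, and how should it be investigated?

Most likely, the breaks persist but TUNEL stops seeing them. Damaged MI bivalents recovering without microtubules become disorganised, which probably restricts access for TdT. Microtubules also bring the CIP2A-MDC1-TOPBP1 repair complex to chromosomes, so faster repair is unlikely. After washout, the rebuilt spindle would reveal fragments and the checkpoint would delay division. Your controls miss this because disorganisation needs both damage and recovery without a spindle.

First score spreads for cruciform bivalents and normal SMC3 and SMC4 axes, and distrust TUNEL comparisons wherever structure differs. Confirm with comets before washout, since lysis removes the access problem. Run alkaline for overall damage and neutral for double-strand breaks, using about 30 oocytes per group in three experiments. Include undamaged, freshly damaged and recovered groups, each with and without the agent. Persistent tails despite low TUNEL would mean unrepaired breaks.

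To probe access, compare limiting DNase digestion in both recovered groups, or try mild proteinase K. Spreading alone won't fix it. A signal rebound 30 to 60 minutes after washout would support masking, but its absence wouldn't exclude it. Reduced recruitment of phosphorylated MDC1 from poles to chromosomes would support impaired repair.

If comets also return to baseline, suspect misjoining, which removes free ends but leaves dicentric chromosomes and acentric fragments. Look for anaphase bridges and score centromere-stained spreads, bearing in mind that each bivalent normally has two sister kinetochore pairs.

Also count losses in every group, since losing the most damaged oocytes would lower the average. If the results remain ambiguous, use fragment counts and polar body extrusion as your endpoints, and don't report the TUNEL decline as repair.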